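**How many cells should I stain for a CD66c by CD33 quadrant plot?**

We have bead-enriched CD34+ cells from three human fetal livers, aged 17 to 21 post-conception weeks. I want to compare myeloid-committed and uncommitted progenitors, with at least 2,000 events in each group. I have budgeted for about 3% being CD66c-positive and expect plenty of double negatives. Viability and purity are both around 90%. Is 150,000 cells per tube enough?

**Accepted answer**

You may have budgeted for the wrong quadrant. A few percent is a postnatal marrow expectation. At these ages, liver CD34+ cells express CD66c broadly, as they do CD33, and the double negatives could be your scarcest group.

There are no dependable reference percentages, so stain a small sample first, using Fc block and fetal fluorescence-minus-one controls. Read the double-negative frequency straight off the plot. Multiplying the two negative fractions fails if the markers are correlated. Then use the rarest quadrant in this formula:

Cells to stain = target events ÷ (frequency among CD34+ cells × viability × purity × recovery).

If that frequency were 2% and recovery 60%, you would need 2,000 ÷ (0.02 × 0.9 × 0.9 × 0.6), or about 206,000 cells.

Also add CD38, CD45RA, CD90 and CD49f, and see which quadrants hold each donor's phenotypic stem cells before excluding any. Name your groups by their staining, since calling them committed or uncommitted requires sorting and functional assays.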